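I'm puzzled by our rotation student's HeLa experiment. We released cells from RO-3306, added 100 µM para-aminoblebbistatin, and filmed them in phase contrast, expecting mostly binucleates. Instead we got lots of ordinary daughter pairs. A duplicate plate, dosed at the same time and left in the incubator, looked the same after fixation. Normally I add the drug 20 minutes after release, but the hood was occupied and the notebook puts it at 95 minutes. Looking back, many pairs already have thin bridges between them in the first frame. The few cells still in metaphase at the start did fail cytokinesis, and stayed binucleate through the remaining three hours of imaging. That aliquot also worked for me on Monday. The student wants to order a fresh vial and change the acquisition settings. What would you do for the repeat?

I'd keep the same aliquot and acquisition settings, and add the drug at 20 minutes. It simply went in too late. HeLa cells typically reach anaphase about 60 to 90 minutes after RO-3306 washout, so by 95 minutes many had finished furrowing, as the thin bridges show. Myosin inhibition generally won't reverse that.

The cells still in metaphase are your positive control: they failed cytokinesis under those very imaging conditions, so the drug was active. The matching incubator plate also clears the microscope.

For the repeat, book the hood and have warm 2x drug medium ready before the washout, so an equal volume can be added at the microscope if necessary. Include a matched DMSO well, start filming right away, and check that the first frame shows rounded cells that haven't entered anaphase. Score the outcome at about three hours among cells that entered mitosis, since some won't release. Going through the existing movie together, sorting cells by their stage in the first frame, should reassure the student.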